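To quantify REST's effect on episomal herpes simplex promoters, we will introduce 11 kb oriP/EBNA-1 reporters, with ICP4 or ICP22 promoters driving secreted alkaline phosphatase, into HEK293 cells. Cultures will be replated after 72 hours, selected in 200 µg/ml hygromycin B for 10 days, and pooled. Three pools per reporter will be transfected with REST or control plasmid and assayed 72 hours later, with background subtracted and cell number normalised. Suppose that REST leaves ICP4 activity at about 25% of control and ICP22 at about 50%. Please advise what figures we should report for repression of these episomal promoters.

Report about 75% repression (fourfold) for ICP4 and about 50% repression (twofold) for ICP22, each relative to its own control-plasmid transfection. Give the mean and spread across the three pools, and state that these are background-subtracted, cell-normalised activities measured 72 hours after transfection.

Hygromycin selection could in principle recover cells with integrated reporters, whose behaviour would reflect neighbouring host chromatin. To shift these figures, however, such cells would have to supply a substantial share of the signal. Plasmids carrying oriP and EBNA-1 replicate and are retained in HEK293 cells, usually at several or more copies per cell, and they establish resistance far more often than random integration does. Cells therefore have no need to integrate the plasmid to survive, and ten days of selection gives rare integrants little opportunity to take over. Pooling further dilutes the effect of any single insertion site, and the REST and control transfections share the same starting pools. It is reasonable to describe both figures as repression of episomal promoters, with ICP4 the more strongly repressed.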